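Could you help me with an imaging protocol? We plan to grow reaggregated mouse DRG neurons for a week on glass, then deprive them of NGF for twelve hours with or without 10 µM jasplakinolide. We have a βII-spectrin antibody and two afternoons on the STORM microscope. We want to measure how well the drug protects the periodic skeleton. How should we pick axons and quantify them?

Start by noticing that the molecule you are grading is also your only means of seeing the specimen. Whenever a treatment can remove such a signal, the most altered material escapes assessment. Blood analysers that recognise neutrophils by an enzyme undercount them after isolation, because handling makes the cells release some of it.

Your equivalent of those neutrophils is axon that has lost its spectrin. Browse in that channel and you will pass over it, crediting the drug with too much protection.

Which treatment does this is something you have to be told. Twelve hours without NGF disorders spectrin but leaves coverage intact. Jasplakinolide at 10 µM preserves order in most regions, yet depletes some stretches, for unknown reasons.

So add βIII-tubulin and choose unbundled axons in that channel alone. Work from about 3 mm beyond the cell bodies to 40 µm before the tip, because proximal axons appear poorly periodic even in health. In widefield, divide spectrin-positive centreline length by total tubulin centreline length. By STORM, measure the autocorrelation peak near 190 nm minus the trough near 95 nm. Report both numbers for drug and vehicle, with and without NGF.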